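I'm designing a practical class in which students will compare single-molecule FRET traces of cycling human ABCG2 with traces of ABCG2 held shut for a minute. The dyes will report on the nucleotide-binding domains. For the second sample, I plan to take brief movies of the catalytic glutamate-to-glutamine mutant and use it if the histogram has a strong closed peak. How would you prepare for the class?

A FRET histogram reflects the share of time spent in each state, and the same share can come from one long closure or many shorter ones. Tethered bovine MRP1 in detergent at room temperature illustrates this. Its mutant looks mostly closed, yet opens after about half a minute, like wild type, and shuts again within seconds. In TmrAB, the same substitution makes a real trap. You'll need to time ABCG2 yourself.

Set up the mutant, wild type with vanadate, and untrapped wild type, all with ligands present during imaging. Vanadate is only a candidate, since some transporters remain largely open with it. Your untrapped sample may show little closure, as cycling ABCG2 has no fully closed class by cryo-EM.

Use long frames and low laser power to cover several untrapped closed dwells. Extract occupancy and dwell times, allowing for bleaching measured separately. Count and report molecules that never close, but omit them from the timing.

Give students a sample described as held shut only if it is predominantly closed, clearly outlives untrapped closures and lasts their full minute.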